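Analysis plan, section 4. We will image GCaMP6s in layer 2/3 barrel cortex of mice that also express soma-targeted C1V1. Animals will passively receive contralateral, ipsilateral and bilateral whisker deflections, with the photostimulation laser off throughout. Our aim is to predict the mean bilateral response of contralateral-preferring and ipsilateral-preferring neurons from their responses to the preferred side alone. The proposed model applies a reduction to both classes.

Both reductions will be retained. An exemption for contralateral-preferring cells would be relevant if we were photostimulating them directly during threshold-level bilateral deflection in a task. In that setting, their average calcium signal equals the light-only and whisker-only responses added together, while other targets come in lower. These sessions involve no photostimulation. The added input is the opposite set of whiskers, which slightly lowers the response even in contralateral-preferring neurons.

Side preference will be assigned by a rank-sum comparison of contralateral and ipsilateral trials at p < 0.05. Response amplitudes will be estimated from separate trials, so that selecting cells for tuning does not inflate their preferred-side values. For each class, the reduction will be the mean preferred-side response minus the mean bilateral response. Its size will come from these recordings, and prediction error will be reported on held-out trials.

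The bilateral prediction for each of the two classes will therefore be its preferred-side mean less its fitted reduction.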